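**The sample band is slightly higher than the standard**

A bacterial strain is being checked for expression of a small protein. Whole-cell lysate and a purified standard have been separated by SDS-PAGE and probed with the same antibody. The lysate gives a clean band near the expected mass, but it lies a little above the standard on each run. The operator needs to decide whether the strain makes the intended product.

Scoring this as the wrong product could discard a strain that is working properly. Other material in a lysate can slow a small protein, so even identical proteins need not align across crude and pure samples. Judge position against standard that has been mixed into lysate, and include this reference from the first run in future work.

1. Verify that the standard is the same mature, untagged protein. A tagged version may run a couple of kilodaltons higher, even above the lysate band, and spiking will leave that difference intact.
2. Prepare lysates of the test strain and a strain without the target, preferably its parent or a deletion mutant. Use the same growth conditions and cell equivalents per lane.
3. Split the negative lysate. Before adding sample buffer, spike one portion with enough standard to resemble the test band in intensity.
4. Run four adjacent lanes containing standard alone, spiked negative, test lysate and unspiked negative.
5. Measure the displacement between the first two lanes. No general value is established, so derive a tolerance from repeated runs on your equipment.
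6. Accept the identification if the test band matches the spiked band and the unspiked negative lacks it. Note in the protocol that both may sit somewhat above the pure standard while staying near the expected mass.
7. If doubt remains, spike the test lysate itself. A single intensified band favours a lysate effect. A doublet that persists points to a real difference, such as degradation or incomplete processing. As a further check, hold the standard constant, reduce the negative lysate stepwise and look for a shrinking shift.
8. If surface display matters, follow up with antibody agglutination or immunogold microscopy, because a lysate band demonstrates only synthesis.

This behaviour is known for CfaB in E. coli lysates on one laboratory's 12% gels, and the component that causes it is unidentified. For any other protein or gel, rely on the spiked lane to show whether it occurs.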